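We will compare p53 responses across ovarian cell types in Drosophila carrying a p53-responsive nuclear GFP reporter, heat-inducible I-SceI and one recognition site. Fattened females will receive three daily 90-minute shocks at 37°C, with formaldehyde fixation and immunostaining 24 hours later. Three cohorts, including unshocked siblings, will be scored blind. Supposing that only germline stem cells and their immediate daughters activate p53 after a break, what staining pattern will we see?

Let's follow a stem cell at the tip of the germarium. During the first 90 minutes at 37°C, it switches on heat-shock transcription, including I-SceI. Back at normal temperature, it recovers, the enzyme cuts the site, and over the next few hours p53 drives GFP production. Accurate repair restores a site that can be cut again, and we supply fresh enzyme on each of the next two days. Even if the break has healed by fixation, GFP is stable enough to record the response 24 hours later.

Could our cell be responding to the heat, or to cuts elsewhere? I-SceI recognizes an 18-base sequence, so off-target cutting should be rare, and under our supposition extra breaks would light up the same cells anyway. To change the pattern, heat would have to drive sustained p53 activity in other cells. These shocks mainly provoke a transient chaperone response, so that is unlikely. Unshocked siblings don't test this, however, and shocked flies lacking the site would let us attribute the signal specifically to the intended break.

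Now let's follow a daughter. She has up to three days to move away and divide, carrying GFP with her. But damage tends to slow her cycle, and once she stops making GFP, growth and turnover dilute it as she forms a cyst. We might see a faint trail, but it is unlikely to rival the cells still responding.

So we expect nuclear GFP concentrated in the two or three stem cells touching the cap cells and in neighbouring cystoblasts, identifiable by their round spectrosomes, though not in every germarium. Somatic cells and egg chambers should stay at background, and unshocked tips should be mostly dark. We would read weak signal in early cysts as probable inherited GFP, and compare any region 2 signal with unshocked siblings, where meiotic breaks also occur.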